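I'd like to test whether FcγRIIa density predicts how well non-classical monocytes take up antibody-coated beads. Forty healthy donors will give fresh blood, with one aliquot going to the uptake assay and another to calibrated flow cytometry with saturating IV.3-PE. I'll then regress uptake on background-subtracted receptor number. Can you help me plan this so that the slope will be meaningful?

Non-classical monocytes carry substantial FcγRIIb in some donors, and that matters for your predictor. IV.3 at saturation binds FcγRIIb on B cells. Any similar binding here, whose extent remains uncertain, would inflate some donors' counts and distort your slope despite background subtraction. Give the counting aliquot unlabeled 2B6 N297Q at 10 µg/mL before IV.3, and keep IV.3 saturating. Leave the blocker out of the uptake aliquot. Because results vary by lab, stain your first several donors both with and without 2B6. Fit the regression to the blocked counts.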